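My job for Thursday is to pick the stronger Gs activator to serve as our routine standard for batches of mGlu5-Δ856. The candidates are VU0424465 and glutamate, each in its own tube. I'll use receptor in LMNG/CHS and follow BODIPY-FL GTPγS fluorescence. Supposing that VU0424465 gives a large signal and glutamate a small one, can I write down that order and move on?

I should think about whether the detergent could mislead me. It can with this construct when the two ligands are applied together: Gs activation vanishes in LMNG/CHS while Gq persists, yet the pair activates Gs in bicelles. If I were interpreting that disappearance, I would repeat the assay in 12% DMPC:CHAPSO at 2.8:1 before calling it selectivity.

My ligands never share a tube, though. Given singly to mGlu5-Δ856, VU0424465 activates Gs strongly and glutamate activates it weakly, and that order holds in HEK293 cells as well as in detergent. I'm not claiming that either one excludes a G protein, so bicelles would add nothing to this decision.

I'll use 20 nM receptor, 100 nM Gs and 100 nM fluorescent nucleotide, with each ligand at 10 µM and the solvent matched. I'll read replicates for 10 minutes at 15 °C against vehicle and receptor-free controls. If the signals fall as supposed, I'll record the ranking and adopt VU0424465 as our standard.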